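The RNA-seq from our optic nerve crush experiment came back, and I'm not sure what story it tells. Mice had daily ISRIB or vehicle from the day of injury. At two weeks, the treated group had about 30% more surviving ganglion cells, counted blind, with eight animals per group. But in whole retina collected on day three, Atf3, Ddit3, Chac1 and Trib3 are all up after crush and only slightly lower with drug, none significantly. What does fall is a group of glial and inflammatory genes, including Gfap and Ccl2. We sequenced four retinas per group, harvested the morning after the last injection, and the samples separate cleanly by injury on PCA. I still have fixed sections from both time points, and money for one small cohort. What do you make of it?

My best bet is that the protection is real and you sampled after the drug had worn off. ISRIB acts downstream of eIF2α phosphorylation, so the injury signal persists, and short-lived transcripts like Ddit3 and Chac1 can rebound between doses. Lower Gfap and Ccl2 could then be the longer-lasting trace of healthier neurons. Four retinas per group could also easily miss partial suppression, particularly as Atf3 and Ddit3 have other inputs, including JNK signaling.

The second possibility is that ISRIB acts on glia or myeloid cells, and reduced inflammation protects the neurons. Day three precedes most ganglion cell death, which makes this worth testing, but bulk RNA can't establish the direction. Dilution in whole retina is a weaker explanation, since you detected the induction, though signal from other cells could mask a neuronal drop.

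Third, ISRIB can partly restore protein synthesis in stressed cultured neurons while leaving ATF4 and its targets high. That varies between systems and may not hold in retina, so check translation directly.

Before spending anything, test ATF4 targets as a gene set and look at the confidence intervals, since small, consistent decreases may add up. Then stain the day-three sections for ATF4 or CHOP with RBPMS, and both time points for GFAP and Iba1, scoring blind by animal. Add phospho-c-Jun to check that the crushes were comparable. Lower ATF4 in ganglion cells would support a neuronal action, but unchanged staining won't exclude one, especially if those eyes were also collected the morning after dosing.

I'd spend the cohort on timing. Take crushed mice on day three, about six per group, with ISRIB groups collected roughly four and 24 hours after the last dose, plus vehicle. Stagger the injections so everyone is harvested together, and give a puromycin pulse 30 minutes before collection to label new protein. Use half of each retina for qPCR and half for staining, including puromycin with RBPMS, and save plasma for drug levels.

Suppression at four hours with rebound by 24 would explain your sequencing. If ganglion cell ATF4 stays high but translation rises, ISRIB may still be acting in those neurons. If neither moves despite good exposure while the glial genes fall again, the glial hypothesis deserves a cell-specific follow-up. For now, you can say that ISRIB improves survival and reduces early glial and inflammatory gene expression.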